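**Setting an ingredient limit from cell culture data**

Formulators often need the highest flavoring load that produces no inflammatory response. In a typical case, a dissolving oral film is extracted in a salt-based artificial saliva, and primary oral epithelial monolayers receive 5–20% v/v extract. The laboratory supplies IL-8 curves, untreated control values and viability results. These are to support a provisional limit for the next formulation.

A limit is meaningful only if the underlying curve belongs to the product. Diluting extract into medium changes product and saliva together. Over this range, even protein-free saliva can produce its own rising IL-8 curve, reaching some 15 times baseline with viability intact. The apparent threshold may therefore describe the solvent.

Select the recipe, percentage and model jointly, because cytokines respond differently in each combination. Expose cells to 1, 2.5, 5, 10 and 20% blank saliva and compute blank/medium for each endpoint. Adopt the largest percentage within a predefined tolerance reflecting control variability. Where none is acceptable, extract in medium or qualify a three-dimensional tissue. Such tissues have no consistent IL-8 response to saliva, although IL-6 and 8-isoprostane can change.

Next, rebuild the curve at constant total saliva and derive the limit from extract/matched blank. If a lower percentage demands a stronger extract, analyze its contents, since recovery can fall as loading increases. The supporting evidence is narrow, so verify the result in additional donors, including a known inflammatory stimulus in the selected vehicle.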